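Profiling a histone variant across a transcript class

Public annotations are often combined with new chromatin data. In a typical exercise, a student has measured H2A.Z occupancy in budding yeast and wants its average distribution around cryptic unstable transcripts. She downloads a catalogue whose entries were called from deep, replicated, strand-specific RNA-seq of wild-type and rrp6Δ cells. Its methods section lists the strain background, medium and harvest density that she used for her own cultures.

An average carries the features of every entry included, whether or not that entry belongs to the class. Catalogues built with insensitive methods or under different conditions therefore need their members retested for accumulation in the mutant. This catalogue already rests on sensitive measurements of that response in comparable cells, so the student can use it as published. She should orient all entries by strand, average H2A.Z signal in unscaled 500 bp windows around their starts and ends, and compare the curves with those of coding genes and stable noncoding transcripts.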